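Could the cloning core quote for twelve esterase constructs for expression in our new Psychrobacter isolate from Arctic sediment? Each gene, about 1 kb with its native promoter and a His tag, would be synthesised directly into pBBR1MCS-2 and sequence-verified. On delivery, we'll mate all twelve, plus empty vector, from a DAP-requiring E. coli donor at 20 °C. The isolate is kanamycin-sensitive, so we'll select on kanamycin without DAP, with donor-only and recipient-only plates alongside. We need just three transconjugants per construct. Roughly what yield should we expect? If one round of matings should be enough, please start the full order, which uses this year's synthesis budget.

A spot mating can contain about a hundred million recipients, so three transconjugants requires a frequency of only a few per hundred million if everything is plated. At one per hundred thousand, you would have around a thousand colonies, while at one per billion you would usually have none. Both are plausible for an untested environmental isolate, so the small number needed helps only if the vector can establish at all.

The selection itself is well arranged. Withholding DAP removes the donor, the recipient is kanamycin-sensitive, and the single-parent plates will reveal breakthrough. Transfer from E. coli is slower at 20 °C, but a tenfold or even hundredfold loss would be tolerable in a receptive host. The inserts add only 1 kb to a backbone of about 5 kb, so size is no obstacle, and native promoters on a modest-copy plasmid make toxicity across all twelve unlikely.

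The larger risk lies in what the constructs share. About five-sixths of each plasmid is identical, including the replicon, the resistance marker and most potential restriction targets. Results with pBBR1 in Psychrobacter vary from lab to lab. Its broad host range is encouraging, but does not establish that it replicates or confers resistance in this isolate, and restriction can cost several further orders of magnitude. Twelve matings are therefore close to one trial repeated twelve times. The empty vector would reveal a shared failure, but as scheduled it would do so after the year's budget had been spent on that backbone. Running it first costs perhaps two weeks and some plates.

Get the quote now, but hold the order until you have mated empty pBBR1MCS-2 under the planned conditions and confirmed the plasmid in restreaked colonies. If one mating gives dozens or more, order all twelve and expect one round to suffice. If it gives only a few, order and scale up the matings accordingly. If it gives none, find a backbone that does establish and have the genes synthesised into that.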